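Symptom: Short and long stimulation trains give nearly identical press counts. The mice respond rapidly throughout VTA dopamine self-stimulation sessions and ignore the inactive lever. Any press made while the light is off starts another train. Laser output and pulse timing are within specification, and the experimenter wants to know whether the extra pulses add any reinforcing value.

Likely cause: The mice cannot press any faster, so equal counts need not mean equal reinforcement.

Fix: Withhold stimulation for 1 s from each train's offset and compare again. Weaker trains should lose more responding. Extend the delay slightly if all rates remain high, and reduce it if all approach extinction, as can happen by 3 s or more. Verify the setting locally, because findings are mixed and rats can tolerate much longer delays.

Alternative: Try random ratios of 5–10, watching for collapse. Their support comes from frequency comparisons in rats.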